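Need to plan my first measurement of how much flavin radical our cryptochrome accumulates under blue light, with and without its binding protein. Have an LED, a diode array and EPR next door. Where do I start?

Start with a diode array time course on cryptochrome alone, then use EPR to calibrate it. Under red light, prepare about 50 µM bound FAD (A450 near 0.55 in a 1 cm cell) at pH 7.5 with 150 mM salt and 10% glycerol. Hold it at 10 °C, and include a fixed amount of electron donor, such as 1 to 5 mM DTT. A sealed anaerobic cuvette usually gives the most radical, while air is better for studying physiological reoxidation.

Record a dark spectrum, then illuminate at 450 nm from the side, starting around 5 mW/cm². Collect spectra every few seconds until they plateau, then follow dark recovery. Neutral radical absorbs at 550 to 650 nm, and anionic radical near 370 to 400 nm. Run an LED-off control, because the array's own lamp can reduce the flavin.

Repeat with the partner at about twofold excess, or more if binding is weak, matching volume, buffer and light. Compare rates as well as plateaus, since saturating light can hide a difference.

For EPR, freeze about 200 µL of each sample promptly at the plateau, and count spins against a standard at nonsaturating power, including a dark control. If the radical decays within seconds, illuminate in the EPR tube while freezing. Do this with and without partner, because binding can change a flavin radical's absorbance and mask a change in yield. Yours may be unaffected, but if the methods disagree only with partner present, use the spin counts. To check why, add partner to preformed radical anaerobically in the dark and compare with the summed separate spectra, allowing for dilution and decay.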